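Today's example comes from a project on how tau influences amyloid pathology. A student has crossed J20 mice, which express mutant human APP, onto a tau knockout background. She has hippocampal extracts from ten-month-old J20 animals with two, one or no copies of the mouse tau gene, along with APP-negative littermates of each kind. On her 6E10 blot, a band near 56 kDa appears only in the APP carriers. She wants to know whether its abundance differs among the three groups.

Start by listing the human proteins these animals make. When a mouse makes both human APP and human tau, an empty wild-type lane cannot tell us which transgene is responsible for a band. Brain expressing mutant human tau alone can give a 6E10 signal at about 55 kDa, so those models need a tau-only transgenic on the gel. The suspected cross-reaction is unproven, and that lane is how you check for it in your own material.

Here, however, the cross only removes mouse tau. None of the animals makes human tau, so a human tau transgenic would control for something that is absent. Her APP-negative littermates already provide the proper comparison, and she can follow the ordinary procedure.

First, she extracts the same region from every animal in the same way and loads equal amounts of protein. Each gel should carry all three groups, their APP-negative counterparts and synthetic Aβ.

Second, she probes a duplicate with secondary antibody alone. Mouse IgG heavy chain runs at about 50 kDa, and an anti-mouse secondary can detect it in tissue extracts.

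Third, she asks what kind of APP product she has. The 6E10 epitope is present in full-length APP and several fragments, so she runs an APP C-terminal blot and tests whether Aβ40 or Aβ42 end-specific antibodies recover the band. If she also measures smaller species, she must watch for C99 near 12 kDa.

Fourth, she takes an unsaturated exposure, subtracts local background and normalizes each band to the total protein in its lane. She then compares the groups, treating each mouse as one replicate.

If the band requires the primary antibody, she can read it as APP-dependent, just as she would in any J20 experiment. If the Aβ-specific checks also support it, she can report it as an Aβ-containing species and say how it varies with mouse tau dosage.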